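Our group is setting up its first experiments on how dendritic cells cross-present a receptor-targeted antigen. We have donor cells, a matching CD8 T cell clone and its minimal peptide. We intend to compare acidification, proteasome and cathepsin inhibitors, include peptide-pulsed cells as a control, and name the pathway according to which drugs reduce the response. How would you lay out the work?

Build it around two additions: a stain for the restricting MHC-I allele, and parallel arms with and without TLR4 stimulation.

The stain matters because chloroquine can deplete surface MHC-I while peptide-pulsed controls respond normally, mimicking a processing block. This is not widely established, so check every drug, bafilomycin included, under your assay conditions. For each donor, the fraction retained is background-subtracted fluorescence with drug divided by that with vehicle. A drug that lowers it cannot establish the pathway. Also titrate your control peptide down to the antigen's response level.

The parallel arms matter because one antigen can become proteasome-dependent upon activation. Add 100 ng/ml LPS with the antigen and interpret each arm separately. Avoid overnight pretreatment, which can strip away most of a receptor such as DC-SIGN.

Give 0.25 µM epoxomicin, 10 µM MG132 or 5 µM cathepsin S inhibitor for 30 minutes beforehand and throughout a three-hour pulse. After washing, read CD107a/b at 45 minutes, before reversible inhibition fades, and interferon-γ overnight. Follow up sensitivity to both proteasome inhibitors with a cytosolic export assay.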